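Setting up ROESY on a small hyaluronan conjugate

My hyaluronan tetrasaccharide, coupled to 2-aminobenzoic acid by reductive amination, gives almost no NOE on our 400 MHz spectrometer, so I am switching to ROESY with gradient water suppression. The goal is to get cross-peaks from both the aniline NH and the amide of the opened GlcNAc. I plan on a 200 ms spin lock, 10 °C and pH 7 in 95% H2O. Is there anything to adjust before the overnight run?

Your two protons exchange by opposing routes: the aniline apparently through protonation, even in mild base, and the amide through hydroxide. ROESY suffers from that just as NOESY does. Standard rates put the balance below pH 8, but this amide lasts further into base, making about 9.4 a better bet.

Since that number has only one compound behind it, run quick 1Ds at 10 °C across pH 6 to 10, closely spaced beyond 8.5. Use whichever gives the best signal for the fainter NH. Extend the structure to neutrality only if proton and carbon shifts barely differ from pH 6.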